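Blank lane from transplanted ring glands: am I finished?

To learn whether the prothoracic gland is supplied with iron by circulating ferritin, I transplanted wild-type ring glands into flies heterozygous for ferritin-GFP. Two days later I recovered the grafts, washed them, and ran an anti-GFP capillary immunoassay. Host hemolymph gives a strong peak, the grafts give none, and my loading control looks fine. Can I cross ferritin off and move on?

Not yet, because your instrument counts tags and your question concerns iron. Heterozygous hosts probably put only a few GFPs on a cage holding up to 4,500 iron atoms, so a useful delivery may leave almost no antigen. Alternatively, tagged cages may be poorly accepted. Both possibilities are unproven, but they make a blank inconclusive.

Switch to glands that will visibly benefit from iron. Gland-specific AGBE knockdown produces functional starvation while leaving vesicle transport intact. These glands glow red under UV from accumulated heme precursors and express high Alas.

Culture them as brain-ring gland complexes in Schneider's medium with untagged hemolymph, initially for 24–48 hours. Look for both markers to decline against medium alone, relying on quantitative PCR for partial responses. Co-cultured fat body makes a good positive control.

Ferritin becomes the likely supplier if hemolymph from iron-fed larvae works, hemolymph from chelator-fed larvae fails, transferrin-1 knockdown in donors leaves the effect intact, and ferric ammonium citrate cannot mimic it. Verify that fat body from the knockdown donors has stopped rescuing. Another carrier could still be responsible, so follow up with purified ferritin.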